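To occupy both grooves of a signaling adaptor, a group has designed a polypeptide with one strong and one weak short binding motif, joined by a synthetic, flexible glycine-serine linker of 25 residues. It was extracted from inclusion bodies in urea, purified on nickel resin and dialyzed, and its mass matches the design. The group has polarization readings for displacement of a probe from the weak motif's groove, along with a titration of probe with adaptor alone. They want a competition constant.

The calculation describes the design fairly as long as the preparation has not altered it. Denaturation can do lasting harm when a fragment relies on local structure to position two motifs, because the strong motif may keep binding after that arrangement is lost. Here the connection is a synthetic flexible linker. How often the weak motif meets its groove depends on the linker's length and random motion, which are the same after dialysis as they would be in a native preparation. The existing material is suitable, and the usual analysis applies.

1. The signal is an average over free and bound probe. Express the readings as anisotropy, A, which adds linearly. If binding leaves brightness unchanged, bound probe is B = L × (A − Afree)/(Abound − Afree), where L is total probe.

2. The titration without competitor supplies both limiting anisotropies and the probe's dissociation constant, Kd. Use values from the same adaptor batch as the competition experiment.

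3. The probe obeys mass action, so Kd = R × (L − B)/B, where R is free adaptor. Rearranging gives R = Kd × B/(L − B). Each reading thus reveals how much adaptor remains available.

4. Total adaptor, P, is divided among free, probe-bound and competitor-bound forms in the standard competition model. Bound competitor is therefore X = P − B − R.

5. With total competitor C, the unbound amount is C − X. Applying mass action again gives Kc = R × (C − X)/X.

6. Fit one Kc to the whole titration. Values calculated point by point become unstable near either plateau, where X or B approaches zero, so inspect agreement mainly across the falling part of the curve. Estimate uncertainty from independent titrations.

Report this Kc as the designed polypeptide's competition constant at that groove. Further batches can be made by the same urea procedure.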